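Can a control make an experiment seem to need more replicates? Psychologists inducing feelings of detachment often give controls a nature video. Watching it alone in dim light also produces detachment, which narrows the gap between groups.

Likewise, immune cells in a collagen droplet can drift outward in supposedly uniform attractant, possibly because collagen binds some of it. Subtracting that drift shrinks the measured response to a real gradient. Each control partly imitates its treatment.

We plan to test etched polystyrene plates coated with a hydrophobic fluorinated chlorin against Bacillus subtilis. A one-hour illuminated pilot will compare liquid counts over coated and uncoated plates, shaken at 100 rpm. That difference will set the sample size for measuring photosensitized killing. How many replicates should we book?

The calculation depends on a reference with a different surface. If a reference produces the outcome independently, the effect looks small. Uncoated plates may be our nature video, and halving the apparent effect roughly quadruples the replicates demanded.

A fluorinated sensitizer can nearly eliminate E. coli loss on rough acrylic, probably by reducing adhesion. Our plates need their own check:

1. Pilot coated and uncoated plates, lit and dark, in triplicate.
2. Calculate lit minus dark log reduction for each surface.
3. Subtract the uncoated difference from the coated one.
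4. Set the sample size from that estimate and its variability.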